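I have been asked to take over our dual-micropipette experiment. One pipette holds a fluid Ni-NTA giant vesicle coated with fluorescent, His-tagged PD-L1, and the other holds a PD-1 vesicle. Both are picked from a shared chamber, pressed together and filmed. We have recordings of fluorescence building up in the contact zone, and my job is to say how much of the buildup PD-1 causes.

What would I see without PD-1? My instinct says an even coat, but anchored, labeled PD-L1 can stick vesicles together and gather at their interface unaided, as refolded class I peptide-MHC can. Pipettes only change how the membranes meet. If I picked two ligand vesicles, I could film a convincing patch even with dead receptor in the chamber.

My first session will therefore pair PD-L1 with PD-L1, matching the loading, suction and contact time of the real runs. From background-corrected means, I will compute R = I(contact) / [I(free A) + I(free B)]. Overlapping membranes give 1, and a lipid dye should stay there. Any excess in the protein channel is my receptor-free baseline. I will also run PD-1 against itself, CD2 against itself as a negative, and CD2 against CD58 as a positive.

Only one laboratory's evidence supports this behavior, so I want means from three or more of our own preparations. After that, I will mark PD-1 vesicles in another color, pick ligand vesicles without existing patches, and present verified mixed pairs beside the baseline.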